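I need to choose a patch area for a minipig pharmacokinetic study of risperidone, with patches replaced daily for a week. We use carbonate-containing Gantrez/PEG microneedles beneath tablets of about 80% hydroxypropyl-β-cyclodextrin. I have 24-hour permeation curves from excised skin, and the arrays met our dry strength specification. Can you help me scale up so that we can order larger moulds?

Hold the order, because your hydrogel may need replacing. Such tablets can make even strong Gantrez/PEG needles leave tips in skin, and daily dosing could repeat that.

The evidence is preliminary, so test your gel and citric-acid-crosslinked PVA/PVP in excised skin for 24 hours, using both your tablets and glucose-substituted controls. Before wiping, inspect sites and arrays microscopically and count missing tips. Reject any gel that breaks under your tablet. Then estimate area as required daily dose divided by daily delivery per square centimetre, using an intact pairing's data.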